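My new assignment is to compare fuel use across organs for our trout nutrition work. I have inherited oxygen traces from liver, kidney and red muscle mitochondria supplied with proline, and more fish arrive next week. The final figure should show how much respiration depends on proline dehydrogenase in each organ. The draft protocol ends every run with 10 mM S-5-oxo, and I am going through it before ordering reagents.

The usual calculation treats whatever respiration the inhibitor removes as the enzyme's share, but that assumes it works equally well everywhere. S-5-oxo does not. In mice, 10 mM inhibits proline-driven respiration in liver mitochondria and leaves kidney essentially unaffected, although tetrahydro-2-furoic acid (THFA) suppresses both. My figure could end up showing differences in drug sensitivity and calling them differences in metabolism.

I will build the protocol around THFA instead. Each preparation gets 5 mM proline and 2 mM ADP, followed by THFA at 2, 5 and 10 mM. Proline must stay fixed, since it competes with the inhibitor. I will leave out glutamate and malate, which mask its contribution, and succinate, which acts synergistically with it.

The mouse pattern rests on one laboratory's work, and I cannot assume either compound works in trout. For each organ, I will therefore measure enzyme activity in alamethicin-permeabilized mitochondria, using equal doses of the two inhibitors. Wherever THFA lowers both activity and respiration, I will credit proline dehydrogenase, even if S-5-oxo does nothing.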